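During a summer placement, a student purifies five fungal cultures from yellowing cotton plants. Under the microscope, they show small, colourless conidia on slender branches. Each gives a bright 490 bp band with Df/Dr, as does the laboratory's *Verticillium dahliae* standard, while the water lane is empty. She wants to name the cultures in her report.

Cotton also hosts *Gibellulopsis nigrescens*, a lookalike that nothing here excludes.

**1. Does the band settle the name?**

No. Df/Dr can amplify *G. nigrescens*, *V. isaacii* and *V. longisporum* A1/D1, so her identification is presumptive.

**2. Would her controls reveal this?**

Neither tests specificity. How often it happens is uncertain, but known *G. nigrescens* DNA would test her conditions.

**3. What should she do next?**

She should sequence all five with ITS1/ITS4, build a tree with authenticated *Verticillium* and *G. nigrescens* references, and trust their placement over the band.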